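Polyethylenimine is supposed to get a gene editor into cells and leave a lasting edited population. My reading says that the edited share can shrink with passage, probably because those cells receive the most toxic reagent and fall behind. I take from this that a permanent change can still vanish from a culture if its carriers fare badly.

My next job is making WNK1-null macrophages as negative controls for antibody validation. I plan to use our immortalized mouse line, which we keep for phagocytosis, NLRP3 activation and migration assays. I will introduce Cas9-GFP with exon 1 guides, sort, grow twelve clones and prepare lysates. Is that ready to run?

I too am relying on altered cells to last through expansion, when any handicap will favour the rest. My vulnerable group is the nulls, although their trouble seems to be the edit itself, so milder delivery is no answer. WNK1 restrains NLRP3 by limiting ion loss, and our line evidently has that pathway. The nulls would probably die by pyroptosis. Every surviving lysate could then show a band, and I might reject a specific antibody.

I need another parent. Stable Wnk1 loss appears to be disfavoured with the inflammasome intact, while lines lacking NLRP3, ASC or caspase-1 give roughly 20% null clones. The evidence is limited, but my blots don't need an inflammasome. I'll obtain the caspase-1-deficient line, raise the screen to 36 clones, and identify nulls by sequencing and an established antibody before testing the new one.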